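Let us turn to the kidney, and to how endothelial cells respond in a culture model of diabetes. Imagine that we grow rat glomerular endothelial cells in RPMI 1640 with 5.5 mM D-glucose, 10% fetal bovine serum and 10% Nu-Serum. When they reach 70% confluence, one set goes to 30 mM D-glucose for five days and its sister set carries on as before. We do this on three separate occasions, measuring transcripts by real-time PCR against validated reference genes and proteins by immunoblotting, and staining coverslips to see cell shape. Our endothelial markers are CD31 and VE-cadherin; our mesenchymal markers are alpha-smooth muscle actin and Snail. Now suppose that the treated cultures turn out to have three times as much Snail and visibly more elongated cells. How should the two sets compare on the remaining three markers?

I read a threefold rise in Snail together with elongation as the start of an endothelial-to-mesenchymal transition. Snail represses VE-cadherin transcription, and high glucose promotes TGF-beta signalling, which drives the wider programme. Five days should allow protein levels to follow.

I do wonder about osmolarity, since the extra glucose adds about 24.5 mOsm per litre, roughly 8 to 9%. Could that alone change the cells? They regulate their volume within minutes to hours, so such a mild step is unlikely to explain both sustained elongation and tripled Snail. Even if it contributed, it would change my account of the cause without reversing the expected marker pattern. A sister culture with 24.5 mM mannitol would establish whether the effect is specific to glucose.

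The rich serum supplements might raise baseline alpha-smooth muscle actin, but both sets receive them, and the Snail difference shows that the cells still have room to respond.

I therefore expect the high-glucose cultures to have less CD31, less VE-cadherin and more alpha-smooth muscle actin than their sisters, in both transcripts and protein. The transition will probably be partial, with endothelial markers reduced but still detectable, and the changes need not match Snail's threefold size.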